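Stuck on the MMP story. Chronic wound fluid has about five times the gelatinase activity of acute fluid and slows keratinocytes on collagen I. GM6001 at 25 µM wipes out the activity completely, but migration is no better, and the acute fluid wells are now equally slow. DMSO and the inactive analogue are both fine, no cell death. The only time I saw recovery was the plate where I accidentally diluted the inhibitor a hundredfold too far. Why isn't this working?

I'm probably overshooting. Keratinocytes need MMP-1 to migrate on collagen I, and 25 µM GM6001 blocks that along with the excess wound fluid proteases. That explains the slow acute wells, and my accidental 250 nM may have trimmed the excess while sparing enough MMP-1.

Next I'll run threefold dilutions from 25 µM to about 10 nM in chronic fluid, acute fluid and plain medium, measuring migration and residual gelatinase activity. I expect recovery to peak near acute fluid activity levels, though one accidental plate needs repeating.

If the window is too narrow, I'll try a selective MMP-9 blocking antibody, or deplete gelatinases with gelatin-Sepharose alongside a plain bead control, since it also removes fibronectin. If neither rescues, neutrophil elastase is my next suspect.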